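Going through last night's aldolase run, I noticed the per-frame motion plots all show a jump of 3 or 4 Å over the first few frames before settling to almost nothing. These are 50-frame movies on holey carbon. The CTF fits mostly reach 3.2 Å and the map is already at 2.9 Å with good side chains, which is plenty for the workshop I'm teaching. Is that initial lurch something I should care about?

No, that's normal beam-induced motion, and 3 or 4 Å is unremarkable on holey carbon. The ice and support shift as stress is released during the first few electrons per square ångström, then settle. With good side chains at 2.9 Å, your motion correction is doing its job and the map is ready to teach with.

It would make a good workshop slide, with a few points to draw out:

- The earliest frames have the least radiation damage but the most movement, so some of the best high-resolution signal is blurred.
- Alignment corrects movement between frames, but cannot undo blur within one. That's partly why we record many short frames.
- Standard dose weighting accounts for radiation damage, whereas RELION's Bayesian polishing and cryoSPARC's reference-based motion correction estimate weights from the data, and usually downweight those first frames too.

There's no need to discard frames or recollect. If you ever want more resolution, polishing followed by CTF refinement often gains a tenth of an ångström or two, and all-gold grids would reduce the movement in a future session.

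For a quick demonstration, show one movie summed with and without alignment, with the power spectra beside the trajectory. Pick one with strong movement, so students can see the Thon rings recover along the direction of drift.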